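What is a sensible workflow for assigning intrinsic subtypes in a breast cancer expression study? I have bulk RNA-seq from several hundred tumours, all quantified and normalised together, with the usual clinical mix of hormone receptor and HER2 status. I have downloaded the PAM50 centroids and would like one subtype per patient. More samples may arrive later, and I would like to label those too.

Plan on classifying twice. A single pass, centred on a random subset, leaves around 5% of calls changing between runs even with hundreds of reference tumours. Many cancers resemble two centroids almost equally, so tiny shifts decide their labels.

1. Draw at least 50–100 tumours, 60% oestrogen receptor positive. Subtract their gene medians from everyone's log2 values and assign the centroid with the highest Spearman correlation.
2. Return to the entire uncentred cohort and find each gene's mean within each resulting subtype.
3. Add those means and divide by the number of subtypes, leaving out Normal-like if it is rare. This is the crucial step, as the reference now barely depends on the draw and no subtype outweighs another.
4. Subtract the new reference from the original log2 values and classify again.
5. Repeat from about ten starting subsets. Expect pairwise disagreement of roughly 1%, and flag tumours that switch or have close top correlations.

Store the reference for later samples, provided their quantification and normalisation match. Bear in mind that a repeatable call is not necessarily biologically correct.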